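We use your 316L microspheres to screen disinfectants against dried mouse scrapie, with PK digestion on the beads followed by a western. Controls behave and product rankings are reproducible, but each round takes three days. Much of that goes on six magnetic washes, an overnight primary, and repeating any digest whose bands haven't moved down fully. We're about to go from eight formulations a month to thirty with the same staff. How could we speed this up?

You can probably drop most of the repeat digests, because resistant PrP dried onto steel and digested there can give weaker bands without the usual downshift. With a 96-well format and a shorter primary, that should bring a round down to about a day and a half or two days. Thirty formulations then become one weekly batch of seven or eight with shared controls.

1. Judge digestion by matched controls. The steel may shield the cleavage sites, though that is unproven and the pattern may vary with strain and conditions. Confirm yours by running infected and uninfected beads and both free homogenates, with and without PK. If PK clears a strong signal from uninfected beads and homogenate, and infected homogenate shifts, count bands surviving on infected beads as residual contamination, shifted or not. Digesting harder to force a shift can erase real signal and flatter a product. Neutralise and rinse consistently, use single-use PK aliquots, and keep the beads suspended, perhaps at 1,000 rpm and 37 °C. If uninfected beads retain signal, try two and four times your PK concentration, choosing the lowest that clears them. If you suspect a formulation inhibits PK or fixes protein, test it on uninfected beads too.
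2. Wash in a sealed deep-well plate using a plate magnet and multichannel pipette. Compare three and four washes with your six, retaining the rinses that remove disinfectant before PK. Check bead recovery, because lost beads look like good disinfection.
3. Try the primary for one to two hours at room temperature, starting at twice the present concentration. Duplicate blots of existing digests will show whether faint bands survive. If they don't, keep the overnight step, which costs little labour, and start the next batch meanwhile.
4. Use 26-well midi gels and rapid semi-dry transfer, with an untreated control, a reference disinfectant and digested uninfected beads on each gel.

Before switching, run the old and new methods together on a strong, a middling and a weak product, plus a dilution series of untreated material. Adopt the changes if rankings and detection limit hold. You can also coat a batch of beads ahead, provided drying and storage times stay matched, since ageing makes soil harder to remove.

If blotting still limits you, screen by dot blot or PrP ELISA with the same bead controls and confirm the best by western. RT-QuIC is better for separating finalists that all blot blank.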